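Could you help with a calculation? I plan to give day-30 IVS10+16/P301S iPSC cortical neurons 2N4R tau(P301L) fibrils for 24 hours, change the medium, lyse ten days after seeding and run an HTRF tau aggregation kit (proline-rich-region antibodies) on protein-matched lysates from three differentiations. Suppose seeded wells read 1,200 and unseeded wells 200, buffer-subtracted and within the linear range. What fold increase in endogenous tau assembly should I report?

We can divide 1,200 by 200 and get six, but let's ask what contributes to the 1,200. The kit signals when donor and acceptor antibodies bind close together on a tau assembly. Our 2N4R fibrils contain the proline-rich region, exposed outside the fibril core, so they can register just as newly assembled neuronal tau does.

Could enough seed remain to matter? Changing the medium removes free fibrils but leaves those inside cells or stuck to membranes and coating. Ten days of proteolysis will remove some epitopes, but we can't assume clearance. As a rough illustration, retaining 1% of a microgram dose leaves 10 ng of aggregate, substantial for a sensitive immunoassay, while these young neurons may assemble little of their own. Seed could therefore explain much or all of the extra 1,000, and protein matching won't correct it.

So we can report sixfold higher total aggregate signal, but no fold increase in endogenous assembly. To get that, we could seed with K18 P301L fibrils, which lack the proline-rich region, after confirming that they are silent in the kit. If we need full-length seeds, we should take MAPT-knockout neurons through the same protocol to estimate the residual seed signal.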